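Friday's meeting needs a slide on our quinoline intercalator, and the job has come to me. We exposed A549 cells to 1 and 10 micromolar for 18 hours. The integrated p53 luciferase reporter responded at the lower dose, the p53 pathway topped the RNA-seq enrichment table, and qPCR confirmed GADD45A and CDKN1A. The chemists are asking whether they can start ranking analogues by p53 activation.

I can tell them that transcription rose, but I cannot yet credit p53. All three assays read promoters packaged in chromatin. Histone-evicting intercalators such as doxorubicin can light up an integrated reporter without p53, and for at least one compound this extends to endogenous targets. More transcript data from these cells would leave that possibility open.

The deciding experiment is parental A549 against a matched knockout pool, verified by blotting treated cells. I will measure luciferase and both genes in each. Bleomycin is my essential control because it cuts DNA without displacing histones, and only the parental reporter should respond. CBL0137 should activate both reporters.

Our tenfold dose gap could hide a narrow peak, so I will use steps of twofold or less. For each genotype, I want signal per cell, expressed as treated/vehicle and treated minus vehicle, with readings above background.

If deletion removes the response, the chemists can use their label. If induction survives, p53 may still contribute, but I will examine histone loss and DNA damage together. Published experience is mixed, which is another reason to check our own cells.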